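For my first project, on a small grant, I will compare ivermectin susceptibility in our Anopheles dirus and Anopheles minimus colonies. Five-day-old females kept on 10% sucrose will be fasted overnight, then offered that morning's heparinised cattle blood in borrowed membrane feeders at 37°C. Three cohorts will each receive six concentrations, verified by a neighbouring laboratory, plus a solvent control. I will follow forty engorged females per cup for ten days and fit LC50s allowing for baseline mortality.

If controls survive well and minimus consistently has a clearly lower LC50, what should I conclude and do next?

A lower LC50 would mean that minimus dies at a lower concentration in the blood offered, which is several steps removed from the amount reaching its nerves and muscles. Ivermectin can stick to plastic or be diluted inaccurately, but the concentrations are being verified, and any later loss in the feeders should affect both species similarly. Residues in the borrowed equipment or the donor animal are unlikely to explain the gap if solvent controls survive well.

Unequal willingness to feed is largely handled by following only engorged females, and overnight fasting should limit interference from stored sugar. The species may still swallow different amounts for their size, concentrate the meal differently while excreting fluid, or absorb and clear the drug at different rates. Those differences would also operate after biting a treated host, so they belong to the susceptibility being measured. They would mislead only if the result were presented as greater sensitivity of the drug's target.

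In a treated animal, some ivermectin also becomes metabolites that may kill mosquitoes and that spiked blood lacks. Together with the use of one colony per species, this leaves the size of any field difference uncertain, although the laboratory comparison stands.

You could reasonably conclude that your minimus colony is more susceptible than your dirus colony to ivermectin in cattle blood over ten days. Run the study as designed and write it up with both LC50s and their ratio, including confidence intervals. That result would justify a subsequent proposal to feed both species on blood drawn from cattle at intervals after treatment, to learn how long each remains vulnerable.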